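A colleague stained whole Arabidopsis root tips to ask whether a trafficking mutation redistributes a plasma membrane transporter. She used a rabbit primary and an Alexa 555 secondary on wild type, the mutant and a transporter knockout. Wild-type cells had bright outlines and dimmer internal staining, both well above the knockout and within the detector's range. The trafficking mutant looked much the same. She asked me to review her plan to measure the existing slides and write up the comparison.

Check the faintest relevant compartment in wild type against the knockout first. Here that is the cell interior, and it is clearly labeled. Her stain has room to register a decrease there, so her plan is sound.

Similar-looking genotypes can mislead when protein in transit is too sparse to detect even in wild type. The interior is then blank everywhere, while residual delivery keeps the mutant's surface bright. That case calls for amplification with a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide. Her conjugated secondary already shows both pools, and amplifying would raise background while sacrificing a sharp, roughly linear signal.

I recommended finishing in the ordinary way:

1. Confirm that all genotypes shared the same fixation, antibody dilutions and washes, since differences in handling can resemble differences in abundance.
2. Keep laser power, gain and pinhole constant, with the outlines unsaturated.
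3. Collect confocal stacks through whole cells, matching root zone, cell layer and depth.
4. Code the files to hide genotype, then draw separate membrane and interior regions. Leave a margin between them so that light from the outline is not counted as internal protein.
5. Subtract the background measured in equivalent regions of knockout roots.
6. Average the cells within each root, and treat each seedling as one replicate.
7. Compare each compartment between genotypes, report the differences with confidence intervals, and repeat on an independently grown batch.

If the measurements agree with her first impression, she can report that she detected no change in either compartment, with the intervals showing how large a change might have escaped her. She should keep that claim to the transporter's steady-state distribution, because fixed roots do not give delivery rates. I approved the analysis with no change to her staining.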